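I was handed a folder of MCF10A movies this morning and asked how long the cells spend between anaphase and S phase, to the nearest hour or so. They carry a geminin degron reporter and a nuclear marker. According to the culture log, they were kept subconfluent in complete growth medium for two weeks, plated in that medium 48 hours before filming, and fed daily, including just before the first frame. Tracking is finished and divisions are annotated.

Can I take the reporter's rise as S-phase entry? That reading runs about an hour early in MCF10A cells in their first cycle after mitogen starvation, when detectable EdU incorporation trails the rise. These cultures had complete medium all along, though, and the last feed was routine. They are cycling cells, in which onset and replication roughly coincide, so adding an hour would only introduce an error. I will find the start of each sustained rise, subtract the preceding anaphase time, and report the median and spread as G1 length.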